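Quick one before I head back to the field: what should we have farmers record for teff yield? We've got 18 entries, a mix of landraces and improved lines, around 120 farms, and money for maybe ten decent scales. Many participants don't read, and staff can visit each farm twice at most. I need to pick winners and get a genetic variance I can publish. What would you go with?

I'd have farmers rank three entries each, and let staff carry the scales. Rankings pick winners, while weights give a variance in publishable yield units.

1. Allocate balanced trios, giving 20 farms per entry, with packets, stakes and harvest bags matched by colour and symbol.
2. Visit at sowing to mark equal plots, around 10 square metres each.
3. Have farmers thresh plots separately on a tarpaulin, mark the highest and lowest yield on a picture card, and keep the grain bagged.
4. Return after threshing to collect cards and weigh the dry grain.

Fit the weights by REML with farm and entry random, also reporting the variance adjusted for landrace versus improved. Give intervals, which will be wide with 18 entries. If weighing everywhere is impractical, weigh 40 to 60 farms covering all entries evenly.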